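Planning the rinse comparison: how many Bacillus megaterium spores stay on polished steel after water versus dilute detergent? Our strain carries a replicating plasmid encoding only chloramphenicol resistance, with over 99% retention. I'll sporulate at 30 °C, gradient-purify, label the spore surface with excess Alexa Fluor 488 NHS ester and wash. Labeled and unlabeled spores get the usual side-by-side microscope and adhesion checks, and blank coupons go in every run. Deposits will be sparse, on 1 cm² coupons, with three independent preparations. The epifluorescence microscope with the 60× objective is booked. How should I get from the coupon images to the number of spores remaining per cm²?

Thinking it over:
The simplest route is to count bright objects and divide by the area imaged, provided one object means one spore. These spores are over a micrometre long, so the 60× objective should resolve them easily, and sparse deposits will seldom overlap. Touching pairs can be split by outline. Total fluorescence would be a worse measure, since it depends on labeling strength, bleaching and reflection from the steel.

Could a spore remain but go dark? The plasmid has no part in the signal, so losing it changes nothing. The dye is attached through amide bonds to surface proteins, which water and dilute detergent will not break, and excess reagent should label essentially every spore. Any modest dimming would still leave them countable. Neither rinse supplies an obvious germinant that would prompt them to shed their coats.

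Could the signal remain without a spore? Free dye has been washed away, and gradient purification removes most of the mother-cell debris that would otherwise take up label. Some megaterium strains have a loose exosporium, but a mild rinse is unlikely to tear off many whole shells, and scraps should fail a size and shape criterion. Blank coupons will show background specks, while my existing adhesion comparison covers the possibility that labeling changes stickiness.

That leaves ordinary sampling. If a field covers 0.04 mm², there are 2,500 on a coupon, so a handful would be too few for a sparse deposit. I'll tile positions fixed in advance across the coupon, keeping empty fields and aiming for a few hundred spores where the density allows.

I'll count spore-shaped objects with the same settings for both rinses, divide by the total calibrated area in cm², and subtract the blank density. Coupons will be averaged within each preparation, giving three paired comparisons of water with detergent. I'm confident that direct counting will give the number I need, and I can use the microscope booking as planned without adding another assay.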